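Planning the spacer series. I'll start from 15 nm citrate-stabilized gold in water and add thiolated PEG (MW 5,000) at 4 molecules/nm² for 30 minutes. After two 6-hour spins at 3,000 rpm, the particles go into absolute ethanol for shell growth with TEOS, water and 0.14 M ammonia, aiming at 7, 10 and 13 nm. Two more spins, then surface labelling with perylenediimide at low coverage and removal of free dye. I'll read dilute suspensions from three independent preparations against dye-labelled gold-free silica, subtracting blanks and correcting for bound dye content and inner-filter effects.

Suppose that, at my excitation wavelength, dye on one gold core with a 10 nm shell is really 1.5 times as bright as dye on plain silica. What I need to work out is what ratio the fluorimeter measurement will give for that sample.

The measured ratio will match the single-particle value if the cores stay separate and the dye sits mainly on their shells.

Aggregation is the first concern, because gaps between cores could alter both excitation and quenching. A 15 nm core has about 700 nm² of surface, so the dose supplies roughly 2,800 PEG chains, enough to approach saturation. At a typical nanomolar particle concentration, that is micromolar thiol, which builds a protective layer within minutes. The brush remains solvated in ethanol and does not depend on charge, so it should tolerate the ammonia. The spins, at roughly 1,000 g, move PEG-coated cores a few millimetres per hour. Incomplete pelleting would cost yield without changing brightness per dye. Once coated, even touching particles have cores 20 nm apart, where coupling is weak. Substantial early clumping is therefore unlikely, and would show as a broadened, red-shifted plasmon band.

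Gold-free silica is the second concern, since dye on it would pull the ratio towards one. Lowering 1.5 to 1.4 would require a fifth of the dye to sit there. At nanomolar cores, a 10 nm shell consumes only roughly 0.4 mM TEOS, and slow hydrolysis at this ammonia concentration favours growth on existing surfaces. Small silica nuclei also sediment much more slowly than gold-containing particles, so the later spins deplete them.

With dye content and attenuation by the gold corrected, and low coverage limiting self-quenching, the fluorimeter should give a ratio of about 1.5 for the 10 nm shell.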